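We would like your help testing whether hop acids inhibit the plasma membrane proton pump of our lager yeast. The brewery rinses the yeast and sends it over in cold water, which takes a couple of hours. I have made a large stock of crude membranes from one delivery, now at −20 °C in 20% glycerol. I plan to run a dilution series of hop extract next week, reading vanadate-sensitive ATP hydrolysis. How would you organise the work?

First establish that there is active Pma1 to inhibit. The journey starves your yeast, which can cost some 80% of pump activity, and frozen storage can halve the remainder even with glycerol. The surviving vanadate-sensitive signal may belong wholly to oligomycin-sensitive ATPases, so your inhibition curve could describe the wrong enzymes.

1. Grow the brewery strain in glucose at your bench, harvest without a water hold and use the membranes that day.

2. Pilot these beside your stock, with replicates containing no inhibitor, 400 µM vanadate or 40 µM oligomycin.

3. Take the drop in rate caused by vanadate and subtract the drop caused by oligomycin. This estimates Pma1 unless the strain has oligomycin-resistant transporters.

4. If the stock's corrected rate is within replicate scatter, record it as undetectable. A longer reaction would accumulate background too.

5. Run the hop series on fresh membranes, with all three conditions at each dose and matched solvent.

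The losses are uncertain for lager yeast, so freeze part of a fresh preparation and retest it before relying on storage.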